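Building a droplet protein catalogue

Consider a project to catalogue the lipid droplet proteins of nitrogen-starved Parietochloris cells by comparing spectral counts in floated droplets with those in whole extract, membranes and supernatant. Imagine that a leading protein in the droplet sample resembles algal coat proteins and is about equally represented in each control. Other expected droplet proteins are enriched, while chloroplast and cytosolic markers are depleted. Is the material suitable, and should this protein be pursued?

Enrichment is not a safe entry requirement. It excludes the major droplet protein of Lobosphaera incisa, which is abundant and unenriched but reaches droplets as a fusion in tobacco pollen tubes. Its flat ratio may reflect dilution by contaminants combined with carryover into the controls.

Judge the isolation by the other markers, repeating it if nothing separates. Here they separate, so retain the material and draw no threshold from the coat-like protein. Let high abundance, such as the top 10% of length-normalized counts, qualify candidates for microscopy. Test this protein's fluorescent fusion against a neutral lipid stain, and catalogue it if it localizes.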